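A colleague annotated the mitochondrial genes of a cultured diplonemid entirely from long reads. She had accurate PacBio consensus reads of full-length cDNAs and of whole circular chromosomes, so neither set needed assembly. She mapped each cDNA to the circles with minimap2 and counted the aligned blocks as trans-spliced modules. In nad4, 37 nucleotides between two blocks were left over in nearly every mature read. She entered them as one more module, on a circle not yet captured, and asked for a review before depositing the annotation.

The extra module should wait until both neighbours have been tested. Diplonemid mitochondrial RNAs can carry dense clusters of A-to-I and C-to-U edits, often at module ends. An ordinary aligner clips the alignment at such a cluster, so the end of a known module appears to have no genomic source. Long, accurate reads do not prevent this, because the RNA really differs from the DNA.

She should proceed as follows.

1. Orient both circles like the transcript. Take about 60 bases immediately after the upstream block and 60 immediately before the downstream block.
2. Recode G as A and T as C in the flanks and the cDNA. Continue each alignment into the leftover stretch without gaps. The two sides may share it.
3. Restore the original letters. Accept differences only where genomic A faces cDNA G or genomic C faces cDNA T. With equal base frequencies, L recoded bases match by chance with probability 0.5^L, so a few bases mean little.
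4. Consider any remaining junctional T run as appended uridines, which can number up to about 50.
5. If an extension fits, lengthen that module and delete the extra entry. List edits and appended uridines separately, flagging boundary bases with two possible origins.

To verify the assignment, she should remap the cDNAs with a reduced-alphabet aligner and inspect the DNA reads to exclude genomic variants. Precursor reads joining the stretch to both the module body and its unprocessed flank would support it, though her library may contain few. The edited protein should generally resemble its homologues more than the unedited version does. Glyoxal treatment, RNase T1 cleavage and primer extension can confirm inosines.

If neither flank fits, she should search all circles and raw DNA reads with the same tolerance. A short module or an unsampled chromosome remains possible, but the stretch stays unassigned until its source is found.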